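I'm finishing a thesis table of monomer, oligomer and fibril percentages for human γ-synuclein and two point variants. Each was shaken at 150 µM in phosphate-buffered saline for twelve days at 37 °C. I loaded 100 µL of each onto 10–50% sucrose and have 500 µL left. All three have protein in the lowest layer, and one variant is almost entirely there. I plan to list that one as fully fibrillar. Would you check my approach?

Hold off on that entry. γ-Synuclein can form oligomers that travel as far into sucrose as fibrils do, although they resist a short spin in buffer alone. Use that difference on all three samples.

Resuspend each without sonicating, set some aside, and spin 200 µL in your saline at 100,000g for half an hour. By HPLC or densitometry, calculate s = supernatant concentration / unspun concentration.

Transfer the supernatant immediately to a new 10–50% gradient and run it at 113,000g for four hours. Include unspun reaction, fresh monomer and preformed fibrils in other tubes. Quantify every fraction by SDS-PAGE, down to the very bottom, adjusting for volume and checking recovery against the load. Let m be the monomer zone's share of the supernatant gradient.

Your columns are then fibril = 100(1 − s), monomer = 100sm and oligomer = 100s(1 − m).

Make negative-stain grids of the pellet and of the bottom fractions with and without pelleting. Fibrils surviving in the supernatant call for a longer first spin, and a pellet lacking clear fibrils should be labeled pelletable material. Evidence for these oligomers rests largely on a single variant, so yours may contain many or none.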